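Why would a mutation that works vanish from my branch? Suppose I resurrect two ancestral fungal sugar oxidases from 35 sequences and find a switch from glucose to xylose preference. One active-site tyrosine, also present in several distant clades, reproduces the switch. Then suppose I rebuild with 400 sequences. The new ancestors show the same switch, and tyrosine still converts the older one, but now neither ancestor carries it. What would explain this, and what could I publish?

**Best answer:** A substitution can reproduce a shift without belonging to the branch where the shift occurred. This behavior is known from flowering-plant methyltransferases, and how common it is in other enzymes isn't established.

The likely explanation is that your few original descendants gained tyrosine independently, and the reconstruction merged those gains into one early change. A different alignment, tree or model could also produce the disagreement. Further assays cannot tell these apart, and working in both backgrounds says nothing about timing.

Run all available homologs, including transcriptome sequences, through your original pipeline unchanged. Read the site's posterior probabilities at both nodes and count the origins of tyrosine. Repeat with your 35 sequences and a few random subsets to see whether placement tracks sampling, then try another plausible tree or model.

You can publish the switch in sugar preference, since both reconstructions agree on it. Describe tyrosine only as sufficient. If it consistently lands on later branches in the full set, test the substitutions separating your new ancestors. If its position is unstable or depends on tree or model, state that its timing is unresolved.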